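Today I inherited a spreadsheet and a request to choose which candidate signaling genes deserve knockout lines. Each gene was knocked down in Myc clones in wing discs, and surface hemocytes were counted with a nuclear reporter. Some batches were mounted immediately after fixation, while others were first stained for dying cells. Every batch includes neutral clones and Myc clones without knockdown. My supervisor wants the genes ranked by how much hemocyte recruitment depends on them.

Before ranking anything, I need to find the amount of washing that separates my two controls. Washing decides which hemocytes get counted. The directly mounted batches will include a variable crowd of loose cells, which could hide a real loss of recruitment. The stained batches may have been stripped, making an irrelevant gene look essential. Dividing by batch controls won't restore a difference that has vanished.

Redoing everything unwashed sounds evenhanded, since genotypes lose cells unequally. But recruited cells apparently cling harder, so unequal retention is the phenotype I should be ranking.

1. I'll reconstruct each batch's history, including every wash and shaken incubation between fixation and mounting.

2. I'll fix new neutral and Myc reporter discs for 30 minutes at room temperature in 4% paraformaldehyde.

3. I'll mount both after each of zero to five washes, each lasting 10 minutes in PBS with 0.1% Tween-20 on a gentle rotator. Static soaking may not clear the loose cells. Another set will go through the whole cell-death stain.

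4. From a graph of counts against washes, I'll choose where neutral discs settle at a few cells and Myc discs keep clearly more. I expect three or four washes, though force matters too.

5. I'll judge the old batches against that graph. High, noisy neutral counts point to underwashing, and two nearly empty controls point to overwashing. Either means repeating the batch.

6. I'll test knockdowns on independent discs under the one chosen protocol. I'll also measure nuclear area, a proxy for spreading that doesn't rely on cells coming off.

7. I'll rank genes by how far knockdown lowers wash-resistant hemocytes per disc toward the neutral level, recording uncertainty and the number, length and agitation of washes.

A hit could affect attachment rather than arrival, and these counts can't tell me which. Results from other labs are also mixed, so I'll confirm that our controls separate before recommending any knockouts.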